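# Planning crosses when a recessive mutation suppresses lesions dominantly

In Arabidopsis, one copy of the normally recessive sid2-1 mutation prevents visible lesions in the lesion-mimic mutant atips1-1. Selfing an atips1-1 homozygote that is heterozygous for sid2-1 gives about three clean plants per lesioned one. If you assume recessiveness when planning such a family, you overestimate about threefold both the lesioned yield and the chance that a clean plant is a double homozygote.

These lesions require salicylic acid, which SID2 helps make. One defective copy may lower it enough to prevent them, but this has not been shown. The dominance could instead be peculiar to sid2-1 or come from a linked modifier, so the ratio might not carry over to other alleles.

The following is a workable way to plan a family from a parent homozygous for the lesion mutation and heterozygous for the suppressor.

1. Grow plants beside single-mutant controls matched for light, day length and age, and expect fewer lesions on plants induced when older. For atips1-1, grow seedlings for two weeks on half-strength MS medium in 12-hour days, then for at least a week on soil in 8-hour days. Induce with 16-hour days, keeping both soil stages at 21°C and 45 µE/m²/s. Lesions typically appear four days later.

2. Check dominance by inducing and genotyping a small selfed family. If controls stay clean, correct the induction first. Otherwise, plan for one quarter lesioned if heterozygotes stay clean, three quarters if only suppressor homozygotes do, and the observed frequencies if suppression is partial. If you cannot run the check, budget for one quarter when you need lesioned plants.

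3. For partial suppression, calculate the lesioned fraction as p = a/4 + b/2 + c/4, where a, b and c are the lesion frequencies with zero, one and two suppressor alleles.

4. To obtain k lesioned plants with about 97.5% confidence, choose a family size N so that Np − 2√(Np(1−p)) is at least k, then allow for germination losses. At p = 0.25, grow about 120 plants to obtain 20.

5. Genotype clean plants by PCR before calling them double homozygotes. Under dominant suppression, two thirds are heterozygous and will produce some lesioned offspring.

Dominance is not established for other sid2 alleles, other lesion mutants or backgrounds, or stronger induction. The usual recessive ratio is right wherever heterozygotes form lesions like the controls and suppressor homozygotes stay clean. For a selfed atips1-1 homozygote heterozygous for sid2-1, plan for one quarter lesioned, and for any other combination or stronger induction, run the check before scaling up.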